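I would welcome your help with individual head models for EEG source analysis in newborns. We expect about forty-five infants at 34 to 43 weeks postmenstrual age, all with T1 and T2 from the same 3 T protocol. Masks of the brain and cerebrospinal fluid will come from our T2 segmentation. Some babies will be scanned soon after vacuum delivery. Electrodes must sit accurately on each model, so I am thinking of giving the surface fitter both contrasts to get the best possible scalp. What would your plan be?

Take the scalp from an automatic threshold on T1, and keep T2 for your brain masks. Giving a fitter both contrasts can more than double the 95th-percentile scalp error against T1 tracings, although the mean rises by only a fraction of a millimetre. Merely dropping T2 may barely change the worst error. Thresholding can bring it down to about a third for a marginally higher mean, though it still exceeds disagreement between human raters.

This is known for FSL Betsurf on screened neonatal scans from one 3 T protocol, so the plan includes a check on your own setup.

1. Exclude scans in which the scalp is cropped or distorted by motion or haematoma. Look particularly carefully after vacuum deliveries.
2. For each candidate T1 threshold, calculate w0 × w1 × (m0 − m1)². Here w0 and w1 are the fractions of voxels below and above it, and m0 and m1 are their mean intensities. Use the threshold with the highest score.
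3. Fill the boundary in the axial, coronal and sagittal planes to make a solid head.
4. Run your fitter on T1 alone and compare the outlines. Watch for uneven intensity or bright objects touching the skin, either of which could mislead the threshold.
5. Subtract the brain and cerebrospinal fluid mask. The remainder is a merged skull and scalp layer without fontanels. Report that limitation, because it matters particularly for EEG.

If you still want T2 in the fit, confirm alignment and run thresholding, T1-only fitting and combined fitting on three or four scans spanning your ages. Where the surfaces differ by over 1 mm, trace a few slices on each contrast. Keep T2 only if it helps against both tracings. If the ranking follows the contrast traced, sort out possible reference bias or misalignment first.

Unless these checks favour another surface, put your electrodes on the thresholded T1 scalp.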